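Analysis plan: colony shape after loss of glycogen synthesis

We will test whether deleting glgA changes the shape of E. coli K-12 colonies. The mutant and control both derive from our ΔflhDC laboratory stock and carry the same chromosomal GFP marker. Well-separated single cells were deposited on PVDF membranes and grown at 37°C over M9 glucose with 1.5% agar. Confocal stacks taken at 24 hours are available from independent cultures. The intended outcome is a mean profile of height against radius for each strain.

Radial averaging requires colonies to be approximately symmetric about a vertical axis. That assumption can fail with flagellated E. coli, which can move on a membrane even when the agar beneath is hard, and such strains call for a ΔfliC parent. Both of our strains lack flhDC, the master regulator required for flagellar gene expression. They build no flagella, so deleting fliC would add nothing. We will analyze the existing stacks as intended.

1. Trace the outer surface of each colony, taking the membrane as zero height. Fluorescent volume will not serve as a size measure, because GFP matures poorly in an oxygen-starved interior.
2. Locate the center of the footprint and make the routine check that the outline is circular and profiles agree across directions.
3. Average height within concentric rings to obtain one profile per colony.
4. Average colonies within each culture, then overlay the independent cultures.
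5. Compare central height, diameter and local slope between genotypes, since a mutant may differ only in curvature.

Reproducible differences will be reported as a shape phenotype of the glgA deletion in this background.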